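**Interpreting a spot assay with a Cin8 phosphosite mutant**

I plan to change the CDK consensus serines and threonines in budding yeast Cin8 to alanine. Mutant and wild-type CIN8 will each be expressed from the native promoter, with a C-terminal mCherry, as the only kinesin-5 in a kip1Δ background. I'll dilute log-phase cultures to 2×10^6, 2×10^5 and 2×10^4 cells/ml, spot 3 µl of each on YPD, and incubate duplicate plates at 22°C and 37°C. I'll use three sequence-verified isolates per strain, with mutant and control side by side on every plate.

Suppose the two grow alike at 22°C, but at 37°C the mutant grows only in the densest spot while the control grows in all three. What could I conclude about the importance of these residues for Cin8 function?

You could conclude that these residues, taken together, are needed for full Cin8 function at 37°C when Kip1 is absent, while the mutant motor retains enough activity to support normal-looking growth at 22°C.

Cells need at least one working kinesin-5 to build a bipolar spindle, so growth in kip1Δ reports on Cin8. Your spots contain about 6,000, 600 and 60 cells. If the control grows from 60 while the mutant fails from 600, that is a strong defect, very roughly a hundredfold on this coarse scale. Equal growth at 22°C argues against a dilution error, and agreement among three isolates makes a stray background mutation unlikely.

You might wonder whether mCherry weakens the motor. However, both proteins carry the same tag, and tagged wild-type Cin8 supports growth down to the most dilute spot at 37°C. Any burden from the tag could make the assay somewhat more sensitive, but the difference between the strains still comes from the substitutions.

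The result fits a role for CDK phosphorylation, although growth alone doesn't identify the mechanism, since alanine substitutions can also affect folding or stability. Nor does it say which of the sites matter. You could report it as temperature-sensitive loss of Cin8 function in the phosphosite mutant, and then examine protein levels and spindle pole separation at 37°C to learn why the cells fail.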